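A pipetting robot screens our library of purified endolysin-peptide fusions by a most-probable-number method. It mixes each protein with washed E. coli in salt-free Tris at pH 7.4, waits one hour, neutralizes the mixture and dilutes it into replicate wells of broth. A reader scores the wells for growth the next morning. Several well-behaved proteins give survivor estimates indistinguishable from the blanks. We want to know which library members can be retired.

A well grows if it receives a survivor, so the readout reflects what happened during exposure. In a simple model, treated count = control count × exp(−kt), giving a log reduction of kt/2.303.

The rate k depends jointly on the protein, buffer identity and pH. A reduction near zero therefore shows only that kt was small in this mixture. Plating that mixture would return the same answer, although HEPES at the same pH, or slightly more alkaline Tris, might allow several logs of killing.

It follows that buffer, pH and time must be varied separately. Evidence is too thin to predict the best combination, so measure it for each protein.

Cross 20 mM Tris and 20 mM HEPES with pH 7.4 and 8.0, set at 37°C. Start with about a million cells per mL, and sample at 0, 1, 3, 6 and 12 hours. Calculate log10(control/treated) against matching storage-buffer controls, excluding conditions where controls die.

Retire proteins that remain negative throughout. Call those reaching a preset one-log reduction in three independent cultures conditionally active.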